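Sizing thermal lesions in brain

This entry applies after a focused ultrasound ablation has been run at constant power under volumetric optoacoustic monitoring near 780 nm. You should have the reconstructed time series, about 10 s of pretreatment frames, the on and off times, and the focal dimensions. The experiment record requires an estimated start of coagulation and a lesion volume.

1. Normalize each voxel's signal S to its baseline median B as (S − B)/B, so that differently lit voxels are comparable.
2. Remove voxels that drop as soon as heating starts, because they are probably artifacts.
3. To suppress noise, average within 0.25–0.5 mm shells around the focus. Use r = √(x² + y² + (z/h)²), with z along the beam and h the axial-to-lateral focal ratio.
4. **Record the innermost trace's downturn during sonication as the probable onset.** Coagulation increases scattering and probably darkens the core, so choosing the brightest or fastest-rising region can miss it.
5. Fit A(1 − exp(−t/τ)) to power-on frames only, because cooling also causes a decline. Mark shells with an above-noise rise, an interruption and R² < 0.95. If motion disrupts fitting, mark those whose slope drops below −5% per second.
6. Calculate (4/3)πhr³ at both radii of the outermost marked shell, because the boundary is only coarsely located.
7. Verify flat control regions and calibrate both thresholds histologically. Findings differ between laboratories, and onset times lack independent confirmation.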